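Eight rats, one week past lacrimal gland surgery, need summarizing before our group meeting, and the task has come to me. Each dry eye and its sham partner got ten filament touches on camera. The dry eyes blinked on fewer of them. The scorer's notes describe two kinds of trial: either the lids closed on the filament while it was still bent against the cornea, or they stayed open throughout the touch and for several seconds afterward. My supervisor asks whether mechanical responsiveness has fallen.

I would distrust a simple count if some trials had scored only because the eye blinked as the filament came away. After gland removal, such blinks can mask a reduced pressure response or even suggest hypersensitivity. Here, though, every positive trial had the lids closing on a filament that was still pressing, so the count already measures what I want.

I will calculate 100 × positive trials / valid trials for each eye and run the normal paired comparison. If it supports the difference, I will report reduced mechanical responsiveness at this force.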